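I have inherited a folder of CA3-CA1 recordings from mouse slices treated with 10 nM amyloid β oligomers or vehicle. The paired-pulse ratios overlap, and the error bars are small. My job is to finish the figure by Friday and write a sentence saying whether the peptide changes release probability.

However precise, this null cannot exclude altered release, which may rise at low doses and fall at higher ones. I need pHluorin imaging in both groups to compare vesicle fusion independently of postsynaptic receptors, and I will favor it if the measures conflict.

Resting AMPA receptor desensitization might conceal a rise. That idea is unreplicated, and labs dispute whether desensitization ordinarily lowers the ratio, so I must check here. As backup, I'll block it with 100 µM cyclothiazide in both groups, measuring the drug's own effect against time-matched slices without it.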